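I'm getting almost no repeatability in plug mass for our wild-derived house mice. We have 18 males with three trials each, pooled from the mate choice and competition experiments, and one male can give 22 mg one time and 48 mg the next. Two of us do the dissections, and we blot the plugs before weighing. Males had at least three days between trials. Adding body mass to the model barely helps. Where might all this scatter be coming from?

I'd first suspect that the trials aren't comparable, particularly in each male's recent mating history. Three days may not fully replenish the seminal vesicles, so one male could be depleted in one trial and fully stocked in the next. Pooling adds to this if the experiments differ in rest or exposure to rivals.

Plot mass against days since his last ejaculation, counting matings in either experiment, and mark points by experiment and dissector. Then estimate repeatability with those three as fixed effects and male as a random effect. Light plugs after short rests would support depletion.

Next, check what each plug represents. In competition trials with two males mating, it could be a remnant or include the rival's material. Plugs also lose mass in the female, so try restricting the analysis to single ejaculations with prompt dissection.

Technique alone seems less likely to explain 26 mg, unless one of you leaves the cervical portion behind. Compare a few dissections side by side and agree on a blotting time.

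If that doesn't resolve it, run three or four single matings per male with a week's rest, similarly sized females and a fixed dissection time. Bootstrap the confidence interval too, since 18 males with three trials each can easily hide moderate repeatability, though the true value may simply be low.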